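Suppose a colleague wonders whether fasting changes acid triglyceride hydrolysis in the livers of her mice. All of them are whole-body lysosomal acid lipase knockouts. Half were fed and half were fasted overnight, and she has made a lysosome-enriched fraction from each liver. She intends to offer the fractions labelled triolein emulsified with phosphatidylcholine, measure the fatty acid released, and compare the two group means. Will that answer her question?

Yes, it will. You may remember that phosphatidylcholine alone misleads us when we want to measure lysosomal acid lipase, or LAL. That enzyme requires negatively charged phospholipids for full activity. Leave them out and you handicap the wild type, sometimes so much that a knockout looks just as active. For that comparison, we would add phosphatidylinositol.

But who is in her experiment? Every animal lacks LAL in every tissue. There is no LAL to underestimate, and no neighbouring cell can supply any. Whatever she measures belongs to the other acid lipases, and they work on phosphatidylcholine alone. So she proceeds as planned.

First, she checks a lysosomal marker in fractions from both groups, because fatty livers fractionate poorly. Second, she dries enough lipid to give 300 micromolar triolein and 45 micromolar phosphatidylcholine. She sonicates it in 100 millimolar sodium acetate at pH 4.5 and adds 5 percent fatty-acid-free albumin.

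Third, she combines that substrate with an equal volume of sample containing 50 micrograms of protein, and sets up blanks with sample buffer. Every tube gets the same amount of detergent, since Triton X-100 depresses the rate. The tubes spend an hour at 37 degrees Celsius.

Fourth, she extracts and counts the released fatty acid, subtracts the blank, and expresses the result as nanomoles per hour per milligram of protein. A tube with 20 micromolar orlistat makes a handy routine control, as it should lose most of its activity.

Finally, she takes one average per mouse and compares fed with fasted animals, reporting the difference and its confidence interval. She describes it as acid triglyceride hydrolase activity in LAL-deficient liver. She cannot name the enzymes responsible or extend the finding to cholesteryl esters, but she has a direct answer to the question she asked.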